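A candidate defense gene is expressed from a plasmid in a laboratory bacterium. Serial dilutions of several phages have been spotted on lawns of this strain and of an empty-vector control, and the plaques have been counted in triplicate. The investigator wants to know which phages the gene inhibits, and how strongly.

A plaque counts once, however many progeny it contains. Suppose each infection normally yields B progeny, and defense leaves a fraction f. After n cycles, amplification is (fB)^n instead of B^n. Quartering the yield therefore costs 64-fold over three cycles, yet every plaque may still appear. Replicate plates share this bias.

To capture the compounding, measure multiplication in liquid for every phage. Infect equally dense, identically induced exponential cultures that grow equally fast, using 0.001 to 0.01 phage per cell. Dose cell-free medium to measure input. Shake for about three hours, aiming for at least hundredfold control amplification and sampling before it plateaus. Remove the cells and titer on one permissive, defense-free strain.

With R = final titer / input titer, log protection is log10(R control / R defense), ideally equal to n × log10(1/f). Report its mean and uncertainty from at least three biological replicates. Because n varies among phages, compare mainly within one phage.

Evidence for stronger, more reproducible effects in liquid covers one enteric abortive-infection family, so check by tabulating both assays together.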